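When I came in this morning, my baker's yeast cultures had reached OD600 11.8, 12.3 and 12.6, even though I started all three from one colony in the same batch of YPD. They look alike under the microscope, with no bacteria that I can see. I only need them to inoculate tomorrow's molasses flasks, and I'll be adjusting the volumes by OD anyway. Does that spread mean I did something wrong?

No, that's good agreement. Your three cultures average about 12.2 and all lie within 4% of that, which dilution and reading error alone could explain. If you diluted 1 in 50, for example, the whole spread amounts to readings of 0.236 and 0.252. Small differences in inoculum or aeration can do the same, and nothing you saw under the microscope suggests a problem. You can use any of the three.

For tomorrow, measure the OD again just before inoculating, since yeast in YPD keeps growing slowly on ethanol after the glucose runs out. Dilute to read between about 0.1 and 0.5, and blank with equally diluted medium. Yeast settles quickly, so swirl immediately before taking each sample or inoculum and read the cuvette promptly.

The inoculum volume is your target OD times the final volume, divided by the culture OD. To start 100 mL at OD 0.2, today's cultures would need 1.69, 1.63 and 1.59 mL. Molasses contributes its own absorbance, so save some uninoculated medium as a blank, or pellet your samples and resuspend them in water before reading.

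As they're already dense, you can keep them loosely capped at 4 °C overnight and let them warm up before use, which is fine for a routine fermentation. If you're measuring lag or early growth rate, I'd subculture into fresh YPD this evening instead, and keep that timing for later runs. Either way, treat all three alike, and keep them separate if each is meant to seed its own replicate.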